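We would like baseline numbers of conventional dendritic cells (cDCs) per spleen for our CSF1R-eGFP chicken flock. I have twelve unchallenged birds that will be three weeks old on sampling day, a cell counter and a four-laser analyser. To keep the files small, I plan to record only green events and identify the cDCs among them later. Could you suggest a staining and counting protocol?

Record the non-green events too, even though the files will be larger. Some splenic cDCs in this line have little or no fluorescence, and at three weeks a green gate costs you about a fifth of the population. The remaining cells give no sign that any are missing, and events you never saved cannot be recovered. The cause of the low signal is unsettled, but two surface stains let you count cDCs without relying on it.

1. Make a suspension from each whole spleen and measure its total number of live cells. Process all birds alike, and add a wild-type spleen as an eGFP background control.
2. Give an aliquot 30 minutes on ice with the anti-FLT3 antibody ROS-AV184 (0.1 µg/ml) and the XCR1 ligand XCL1-AF647 (0.2 µg/ml). Prepare fluorescence-minus-one controls alongside.
3. After washing, apply goat anti-mouse IgG1-PE (1/2000) to reveal FLT3.
4. Wash and resuspend with SYTOX Blue (1 mM stock at 1/4000). This lets you remove dead cells, which can take up XCL1 regardless of receptor expression.
5. Set the acquisition threshold on scatter, with no eGFP threshold or storage gate.
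6. From all live singlets, select the FLT3-high XCR1-positive cluster and check it against the controls. Don't stretch the gate into weak FLT3 staining, where some macrophage-like cells lie.
7. Calculate cDCs recovered per spleen as (cluster events ÷ live singlet events) × total live cells in the suspension.
8. Finally, divide the cluster into eGFP-positive and eGFP-negative cells, and tabulate both for every bird.

The figure of a fifth tells you that the loss is worth avoiding, but it is no substitute for measuring each animal. Enter the totals from step 7 as your baseline, state the birds' age, and list the green percentage beside each total as a description of those cells.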